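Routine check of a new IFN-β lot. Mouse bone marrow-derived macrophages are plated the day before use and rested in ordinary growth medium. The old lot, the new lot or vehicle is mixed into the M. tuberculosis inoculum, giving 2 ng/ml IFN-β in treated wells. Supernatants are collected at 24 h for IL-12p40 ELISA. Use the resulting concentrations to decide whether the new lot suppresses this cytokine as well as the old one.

1. Expect ordinary suppression. IFN-β can raise IL-12p40 when it precedes infection by 8–12 h, but here it arrives in the inoculum, so no timing series is needed.
2. Divide each lot's IL-12p40 concentration by that of infected vehicle wells on the same plate, because baseline output varies between cultures.
3. Confirm that the old lot removes roughly two thirds of the signal, which shows that the cells responded normally.
4. Accept the new lot if its ratio matches the old lot's within the assay's usual variation across independent runs.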